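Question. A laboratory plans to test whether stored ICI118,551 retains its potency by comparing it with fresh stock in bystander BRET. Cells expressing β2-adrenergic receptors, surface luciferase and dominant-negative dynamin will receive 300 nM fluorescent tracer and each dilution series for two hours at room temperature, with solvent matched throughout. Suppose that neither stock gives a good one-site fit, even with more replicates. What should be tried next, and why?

Model answer. The substance being assayed is applied to a responsive detector, the living cell. A stimulus that modifies its detector creates a systematic error, which replication cannot average away. Thus the blue light used to activate a photoreceptor protein can itself suppress a sensor's cyan luminescence, possibly through excited substrate, and create apparent signalling.

Here the stimulus is ICI118,551, and the detector's output scales with surface receptor number. At low concentrations this ligand is known to raise BRET above the tracer-only value, perhaps by promoting receptor export to the membrane. A one-site model cannot follow a rise and then a fall, so the comparison could condemn a good stock or pass a degraded one.

Inhibiting dynamin is insufficient protection at room temperature. The laboratory should repeat both series for two hours on ice, with a room-temperature plate alongside, and read promptly after adding substrate. Normalized to tracer alone, the warm curves should exceed 100% at low doses while the cold ones simply decline. A rise surviving on ice calls for an optical interference test in cells without transfected receptor. Otherwise, the stocks should be compared by their cold IC50 values.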